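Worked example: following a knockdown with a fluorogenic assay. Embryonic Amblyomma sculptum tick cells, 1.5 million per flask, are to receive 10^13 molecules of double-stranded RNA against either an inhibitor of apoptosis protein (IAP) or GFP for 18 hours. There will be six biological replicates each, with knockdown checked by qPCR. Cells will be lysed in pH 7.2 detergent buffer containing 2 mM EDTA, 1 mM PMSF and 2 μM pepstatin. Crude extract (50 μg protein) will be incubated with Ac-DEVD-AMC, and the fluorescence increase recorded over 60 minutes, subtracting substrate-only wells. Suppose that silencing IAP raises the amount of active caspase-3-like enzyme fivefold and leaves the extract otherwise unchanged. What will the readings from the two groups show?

Let's start with what touches the enzyme. Caspases are cysteine proteases, so we should ask whether the lysis buffer harms them. PMSF mainly targets serine proteases, and although it can react with some thiol enzymes, caspases generally tolerate 1 mM. Pepstatin blocks aspartic proteases, while EDTA removes metals, including inhibitory zinc. Mild detergent and pH 7.2 suit caspases well. No reducing agent is listed, so we might lose some activity to oxidation, and DTT in the assay buffer is sensible. However, a similar fractional loss in both groups would preserve their ratio.

Now we ask what else cuts the substrate. Tick cells contain cysteine cathepsins and proteasomes that these inhibitors largely spare, and substrate-only wells correct only for free AMC and spontaneous hydrolysis. If other enzymes contributed as much as the control's caspase, our fivefold rise would read as threefold. To hide it almost entirely, they would need to contribute ten or more times as much. That is unlikely, because cleavage after the aspartate in DEVD strongly favours caspases, neutral pH disfavours most lysosomal enzymes, and proteasomes handle this substrate relatively poorly. Since the extract is otherwise unchanged, this background also cannot create a difference between groups.

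The remaining handling is matched. Both groups receive the same dose of double-stranded RNA, so any general response to it is shared, and equal protein gives us similar quenching of AMC. We just need to take slopes from the linear part of each trace.

We should therefore see fluorescence rise clearly faster in the IAP-silenced extracts than in the GFP controls, approaching fivefold and falling somewhat short to the extent that background cleavage contributes. That difference reflects the extra caspase-3-like activity. If we want the exact fold change, we can subtract the rate remaining in parallel wells containing Ac-DEVD-CHO.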